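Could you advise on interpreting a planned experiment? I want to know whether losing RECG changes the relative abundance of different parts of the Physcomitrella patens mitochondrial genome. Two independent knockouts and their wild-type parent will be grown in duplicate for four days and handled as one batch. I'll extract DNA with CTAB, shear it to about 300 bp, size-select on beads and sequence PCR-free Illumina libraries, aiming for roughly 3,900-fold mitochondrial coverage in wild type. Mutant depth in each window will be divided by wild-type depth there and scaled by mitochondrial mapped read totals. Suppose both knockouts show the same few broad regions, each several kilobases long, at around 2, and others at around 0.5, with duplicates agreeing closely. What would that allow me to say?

Let's start with what reading copy number from depth assumes. The approach grew up on nuclear genomes, and it needs each sequence to be recovered equally well in both samples, reads to map to the right place, and a baseline to scale against. We can check each for moss mitochondria.

Could uneven preparation or sequencing produce our regions? Raw depth certainly varies with base composition, but we divide each window by the same sequence in wild type, so shared bias cancels. What remains would have to span fourfold, extend over kilobases and follow genotype through two independent knockouts and their duplicates. With PCR-free libraries handled in one batch, that is very unlikely. Plant mitochondrial DNA can be branched, linear or circular, but shearing to 300 bp largely erases those differences.

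What about mapping? Short repeats and new recombination junctions disturb reads over roughly a fragment length, far less than several kilobases. Nuclear copies of mitochondrial sequence would each contribute perhaps tens of reads of depth against about 3,900. Neither plausibly doubles or halves a broad region.

The baseline is where our material differs most. We have no fixed number of mitochondrial genomes per cell, and scaling by mitochondrial totals removes any overall change. A large gain in one region also pushes the other ratios down. But that applies one factor to every window, so it cannot create the contrast between regions.

So we can say that losing RECG reproducibly changes the relative abundance of parts of the mitochondrial genome, with some regions at about twice and others at about half their wild-type share, averaged over the tissue. We can't convert that into absolute gains or losses per cell without scaling to nuclear reads. Aberrant recombination between repeats is a plausible cause, which we could pursue by looking for repeats and junction-spanning read pairs at the region boundaries.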